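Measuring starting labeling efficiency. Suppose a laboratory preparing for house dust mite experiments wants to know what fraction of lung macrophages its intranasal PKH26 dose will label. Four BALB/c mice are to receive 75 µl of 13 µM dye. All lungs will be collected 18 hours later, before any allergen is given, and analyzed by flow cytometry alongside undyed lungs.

A single baseline harvest answers this question. Extra harvests matter when the dye is used to follow residency through allergen challenges, because cells in the dendritic cell gate then become positive for a time. These lungs are collected before any challenge, so that later signal cannot affect the measurement.

Identify alveolar and interstitial macrophages by their markers, set the threshold on the undyed lungs, and divide positive cells by total cells within each gate. Expect roughly four fifths in both, as interstitial labeling is normal. Proceed with the 18-hour harvest alone.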